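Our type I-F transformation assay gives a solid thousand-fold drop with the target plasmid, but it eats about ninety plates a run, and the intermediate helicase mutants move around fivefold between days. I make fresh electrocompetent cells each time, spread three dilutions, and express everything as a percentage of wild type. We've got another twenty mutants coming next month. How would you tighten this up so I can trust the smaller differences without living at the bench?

I'd switch to frozen chemically competent cells and spot plating. Fresh electrocompetent preps probably contribute much of your noise, and dividing by wild type adds more because its few survivors are your least reliable count.

Induce for a fixed time, harvest at an OD600 of about 0.4, and freeze single-use aliquots from three independent colonies per mutant. Intermediate mutants are especially sensitive to expression level, so use one inducer batch. Transform paired aliquots with about 10 ng of target or control DNA from single large preps, and recover for exactly an hour.

Make tenfold dilutions in a 96-well plate and spot 10 µl in triplicate onto well-dried square plates, one plate per strain. Spread a larger volume only where counts are very low. Report log10(control/target) for each strain, and include wild type, a dead mutant and one intermediate in every run to track drift. Add a targeting strain without Cas2/3 as your baseline, since Cascade alone can partly reduce transformation, and credit each mutant only with the excess over it.

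Pilot those four now to check that you keep your thousandfold drop, which needs about 100,000 control transformants. If efficiency falls short, freeze electrocompetent batches instead. Then screen the twenty in triplicate and repeat close calls side by side.

For differences around twofold, transform a fixed mixture of target and control plasmids distinguishable by colony colour, so transformation efficiency cancels within each tube.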